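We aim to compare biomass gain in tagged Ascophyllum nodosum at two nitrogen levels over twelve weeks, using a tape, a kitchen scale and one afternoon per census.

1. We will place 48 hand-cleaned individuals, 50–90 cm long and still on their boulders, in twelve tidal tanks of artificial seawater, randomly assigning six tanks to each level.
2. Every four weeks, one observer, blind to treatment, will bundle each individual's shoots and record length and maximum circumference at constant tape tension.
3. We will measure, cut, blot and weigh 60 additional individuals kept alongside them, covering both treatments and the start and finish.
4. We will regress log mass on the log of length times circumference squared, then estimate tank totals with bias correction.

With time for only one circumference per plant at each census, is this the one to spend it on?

Length times circumference squared stands in for the volume of the bundled plant, so I want the girth that best reflects how much tissue there is. In Ascophyllum, much of that tissue is in branches and laterals well above the holdfast. A basal circumference would mostly register the number of shoots, while one at a fixed height would cross different parts of a 50 cm plant and a 90 cm plant. The maximum follows the bulk as the plant grows, and it can be found again without a mark.

I next wonder whether nitrogen could change the tape reading without a matching change in seaweed mass. Enrichment could encourage filamentous epiphytes that pad out the bundle, but hand-cleaned plants in artificial seawater offer them little starting material and no continuing supply, so I expect that effect to be small. Nitrogen could also alter branching, bladders or receptacles, changing the mass held within a given girth. That would worry me with a borrowed equation or one fitted only at the outset. Here the 60 weighed plants live alongside the others and cover both treatments and both ends of the experiment, so an important change of that kind should be visible in the calibration already planned.

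Squaring the circumference roughly doubles its proportional error, which makes compression of the bundle the main measurement concern. Constant tension and a single blinded observer address that, and leave little reason for one treatment to be squeezed harder. The remaining scatter will partly average out over the four plants in each tank. A very small growth difference could still be missed with six tanks per level, but I see no other position for the tape that would improve those odds. Tank totals also match the unit that was randomized, and the bias correction handles the return from the log scale.

I am fairly confident that maximum circumference is the right use of the one measurement, and I would go ahead as outlined.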